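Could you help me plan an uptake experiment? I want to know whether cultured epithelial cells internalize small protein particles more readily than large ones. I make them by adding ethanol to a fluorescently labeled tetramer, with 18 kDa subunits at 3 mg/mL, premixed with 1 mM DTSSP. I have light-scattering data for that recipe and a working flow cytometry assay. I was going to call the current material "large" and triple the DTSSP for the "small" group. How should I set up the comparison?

Adding extra crosslinker to catch particles while they are small is the usual move, but it could reverse your groups. DTSSP present during ethanol addition can increase diameter with dose, possibly by bridging clusters.

Make the small group with no DTSSP in the starting solution. Add four volumes of ethanol, spin at 15,000 × g for 15 minutes, and sonicate into amine-free buffer. Now give it 5 mM DTSSP for an hour at 4 °C, quench with 30 mM Tris, and wash. If the cores dissolve before fixation, use the least early DTSSP that restores recovery.

For the large group, keep that ethanol ratio and titrate the early dose. Yours is currently 1 × 18 ÷ 3, or six molecules per subunit. Apply the same final fixation to these batches.

Evidence beyond one protein is lacking, so assign groups from measured diameters of replicate preparations, and exclude clumping by electron microscopy. Then give cells equal protein masses and correct for each preparation's brightness. Remember that crosslinking also differs between groups and could itself affect uptake.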